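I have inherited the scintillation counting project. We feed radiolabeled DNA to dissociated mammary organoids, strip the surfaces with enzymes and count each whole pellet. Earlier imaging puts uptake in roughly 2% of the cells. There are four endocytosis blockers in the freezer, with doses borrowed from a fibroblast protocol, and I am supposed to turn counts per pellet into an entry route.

First I must measure how many cells each blocker makes leaky, using an impermeant dye during DNA exposure. The counter pools everything, and stripping may miss leaked-in DNA. Leakage adds about kd/f to my treated-to-control ratio, with d the newly leaky fraction, f the competent fraction, and k their relative DNA load per cell. At equal loads, 2% leakage would cancel total inhibition. Fibroblast doses guarantee nothing here, so I will titrate until that term is well below the drop I want to detect. This safeguard is unvalidated, so I will also inspect the cells.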